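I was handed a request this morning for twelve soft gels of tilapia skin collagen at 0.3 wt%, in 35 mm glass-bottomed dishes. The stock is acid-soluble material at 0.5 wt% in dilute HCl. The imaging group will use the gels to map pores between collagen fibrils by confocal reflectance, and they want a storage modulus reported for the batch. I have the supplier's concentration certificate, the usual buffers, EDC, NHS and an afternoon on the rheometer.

Most people would start by neutralizing the cold stock and letting it warm until it sets. Is there any reason for me not to?

There would be if the request were for transparent gels with stiffness tuned chemically across 150–1,500 Pa. Neutralization promotes cloudy fibrils, so for that job I would omit the buffer and use about 22–100 mM EDC with a tenth as much NHS. These gels, however, are for mapping the spaces between fibrils. Direct crosslinking would suppress the very structures they want to see. Ordinary neutralization is right, and the crosslinkers can stay in the freezer.

1. I will chill the stock, 10× PBS, water, dilute NaOH and tubes on ice so that assembly does not begin during mixing.
2. For 30 mL, I will combine 18 mL of stock with 3 mL of 10× PBS, adjust to about pH 7.4 with NaOH, and make up the volume with cold water. That gives 0.3 wt% collagen, with some left for rheometry.
3. I will mix gently and spin briefly in the cold if there are bubbles.
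4. I will pipette 2 mL into each dish and leave the dishes in a humid box at the supplier's recommended gelling temperature. Fish collagen generally tolerates less heat than mammalian collagen, so I won't assume 37 °C.
5. Once the gels have set, I will cover them with PBS.
6. I will gel the spare mixture on the rheometer at the same temperature, wait for a steady reading, and run a frequency sweep at small strain. The storage modulus should exceed the loss modulus.
7. I will check one dish for an even fibril network, then hand over the batch with its pH, gelling temperature and modulus.

Some cloudiness is expected here and is no reason to reject a dish.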